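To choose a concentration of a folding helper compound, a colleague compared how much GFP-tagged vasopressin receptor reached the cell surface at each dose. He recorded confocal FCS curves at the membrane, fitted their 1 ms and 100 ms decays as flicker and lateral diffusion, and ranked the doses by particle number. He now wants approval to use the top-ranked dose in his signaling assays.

Hold the ranking, because the "flicker" may be receptor diffusing on intracellular membranes within the focus, which he has counted as delivered. Refit with slow 2D plus fast 3D diffusion, multiplied by a photophysics term started at 5–10 µs. Confirm the assignment for this receptor by doubling the pinhole diameter: a diffusion time lengthens, whereas true flicker barely changes. If it lengthens, rank doses by particle number times the slow amplitude fraction, assuming equally bright species. Since the compound may shift receptor between the pools, a different dose could win.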